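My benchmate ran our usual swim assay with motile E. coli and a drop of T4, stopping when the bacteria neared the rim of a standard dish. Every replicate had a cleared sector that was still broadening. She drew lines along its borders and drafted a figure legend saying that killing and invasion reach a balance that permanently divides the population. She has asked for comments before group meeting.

The images support early widening, but the word "permanently" goes beyond them. A sector destined to close can look exactly like this. Lysis removes the cells that would consume attractant, so the gradient bends toward the cleared region and both flanks follow it. Reunion may require something like 15 cm of travel, far more than her dish allows.

She should repeat the assay on a 24-cm plate, using hosts passaged from the front until their speed is constant. She should start near one corner, put phage about 2 cm ahead, add mineral oil against evaporation, and film for about 48 hours. Differences between consecutive frames will isolate the advancing edge, where the gap should be measured. A steady state requires both a width plateau and matching infection and front speeds.

If the flanks meet, she should look for a fine cleared trail, because phage can keep traveling after closure. That outcome is not guaranteed. For now, the legend should say, "The sector widened throughout the period observed."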